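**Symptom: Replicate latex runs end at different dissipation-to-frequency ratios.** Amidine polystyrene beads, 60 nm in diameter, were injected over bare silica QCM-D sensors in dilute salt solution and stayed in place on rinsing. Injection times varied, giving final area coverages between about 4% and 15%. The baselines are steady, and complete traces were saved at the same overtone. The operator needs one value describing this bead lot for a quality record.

Such differences arise because neighboring beads alter the flow around one another, making ΔD/|Δf| depend on loading. When tethers hold particles clear of the sensor, this effect persists to the lowest measurable coverage and leaves no meaningful intercept. Your beads are adsorbed directly on bare silica, so ordinary extrapolation is appropriate.

**Remedy:** Take the early part of every run, under roughly 5% coverage, and omit the noisy first readings. Regress ΔD/|Δf| linearly on |Δf|. Confirm that the intercepts agree among replicates, and record their mean.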